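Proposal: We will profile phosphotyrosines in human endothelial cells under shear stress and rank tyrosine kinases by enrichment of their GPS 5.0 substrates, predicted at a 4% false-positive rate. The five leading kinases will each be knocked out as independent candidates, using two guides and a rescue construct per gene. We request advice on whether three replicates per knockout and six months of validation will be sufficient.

Review: Off-target editing would be the customary criticism, but two guides and a rescue answer it adequately.

The schedule depends on something earlier, namely that five heavily filtered lists represent five different hypotheses. Selecting for confidence gives no such guarantee. Where scoring systems concentrate their highest marks on one pool of items, stringent selection reduces each list towards that pool, and one observation is counted under many names.

The pool here may consist of extensively annotated phosphotyrosines, although training bias has not been proved responsible. If shear stress raises those sites, the five leaders could be a single result repeated. Belonging to different families would make them look reassuringly independent, and months could go into knocking out bystanders while the responsible kinase sits in eighth place. Extra replicates would not repair that choice.

For GPS 5.0 tyrosine models, moving from 15% to 4% increases substrate overlap, and the overlap connects distant kinases. I would therefore fix the validation budget only after a short computational stage. Score one reference proteome, restrict it to known phosphosites, and form sets at 15%, 9% and 4%. Connect kinases whose Jaccard index (shared sites over combined sites) is about 0.5 or higher, and compare the clusters with kinase families. Test whether assignments per site at 4% climb with the number of databases listing the site. Starting from 15%, adopt the cutoff with least overlap and acceptable coverage. Then count each remaining cluster as one candidate, and allocate time and replicates to resolving its members experimentally.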